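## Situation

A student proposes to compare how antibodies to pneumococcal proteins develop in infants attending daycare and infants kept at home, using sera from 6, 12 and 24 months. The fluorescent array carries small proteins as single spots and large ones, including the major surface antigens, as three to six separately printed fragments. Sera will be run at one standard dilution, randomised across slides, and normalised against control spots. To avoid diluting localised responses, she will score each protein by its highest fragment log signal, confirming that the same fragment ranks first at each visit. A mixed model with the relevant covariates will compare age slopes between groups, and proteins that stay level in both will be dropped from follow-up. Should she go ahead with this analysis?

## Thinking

Much of her design holds up when pressed. Slide effects could imitate group differences, but randomisation and control spots address them. Repeated samples from an infant are correlated, which the mixed model handles. Taking a maximum favours proteins with more fragments, but a roughly constant upward shift matters little when she compares slopes within a protein. The winning fragment could also change with age, splicing different responses into one curve, and her rank check covers that.

What does passing that check establish, though? It shows that one fragment is always brightest, which need not make it the fragment that changes. Suppose one fragment is already near the scanner's or spot's ceiling at six months, or binds cross-reactive antibody at a steady high level. A second fragment could rise tenfold in daycare infants and still remain below it. The same fragment would rank first at every visit, the score would stay level in both groups, and she would discard a protein showing exactly the response she wants.

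Nothing in the plan excludes this. A single dilution does not guarantee that bright spots are in range, normalisation cannot recover saturated signal, and the maximum preferentially selects the spots most likely to saturate. The masking also falls on the fragmented proteins, which include her major surface antigens. I can't say how often it will happen, but I am confident that her check cannot detect it, and dropping proteins would make the mistake permanent.

Averaging fragments would bring back the dilution she rightly wants to avoid. Keeping them separate preserves localised responses and needs no new data.

She should therefore run the arrays but change the scoring. Have her fit the age and group model to each fragment, allowing for multiple testing, and drop a protein only when all its fragments stay level. Where a level fragment sits near the top of the signal range, she should rerun a subset of sera at a higher dilution before calling it unchanged.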